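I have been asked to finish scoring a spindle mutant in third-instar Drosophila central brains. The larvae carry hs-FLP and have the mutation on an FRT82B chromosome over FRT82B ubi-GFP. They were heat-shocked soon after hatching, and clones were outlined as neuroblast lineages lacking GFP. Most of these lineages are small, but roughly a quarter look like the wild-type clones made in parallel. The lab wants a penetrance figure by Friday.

A hasty report could write off that normal quarter as falsely marked heterozygotes and overstate the penetrance. The idea tempts me because this is the tissue where such impostors arise. When clones are labeled by loss of GAL80 repression, a central brain neuroblast can heritably switch off an intact tub-GAL80, and its lineage turns green without becoming mutant. With that design I would need an independent genotype marker and a count of background clones.

These larvae, however, carry no GAL80. Their clones are recognized by loss of ubi-GFP, which sits on the wild-type arm and owes nothing to GAL4. That is already the kind of evidence I would use to verify a doubtful clone, so there is no GAL80 background to subtract.

I will score as usual. I will code the files, define a small lineage from the control distribution, and include every GFP-negative neuroblast clone. Penetrance is the number affected divided by the number scored, with an interval from resampling brains. The normal-looking lineages stay in the denominator.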